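A bare patch on a vaccine protein, seen by electron microscopy, is easily taken to mean that a person made no antibodies against it. Yet the antibody fragments used for imaging must hang on throughout purification. Weak binders possibly let go, so a real response can be missing from the picture.

Materials scientists meet something similar when they blend cell-gripping peptides into polyvinyl alcohol fibers. A water wash carries off the peptide without visibly changing the fibers, although treating them with strong alkali first prevents this, by an unknown mechanism. The chemistry differs, but both preparations can discard the very thing under examination.

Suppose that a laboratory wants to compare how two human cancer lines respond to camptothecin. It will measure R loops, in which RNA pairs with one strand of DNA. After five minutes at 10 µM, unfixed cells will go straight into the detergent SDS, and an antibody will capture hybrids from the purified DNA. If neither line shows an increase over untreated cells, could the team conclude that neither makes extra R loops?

Here too, the evidence would be an empty space after processing, and processing preferentially removes whatever is weakly attached. DNA stands in for the vaccine protein or fiber, and RNA for the antibody or peptide. Camptothecin stalls topoisomerase I, an enzyme that cuts and rejoins DNA, between those two actions. SDS makes the cuts permanent, probably allowing neighbouring R loops to unravel. Both lines could respond and still appear indifferent.

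The conclusion would therefore be unsafe, and the remedy, peculiar to this system, is to wait. The team should rinse away the drug and leave both lines in warm, drug-free medium for about 15 minutes, so that the enzyme reseals the DNA before detergent arrives. Parallel dishes should be checked for trapped enzyme, and if it persists, the wait extended just enough to bring it near baseline.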